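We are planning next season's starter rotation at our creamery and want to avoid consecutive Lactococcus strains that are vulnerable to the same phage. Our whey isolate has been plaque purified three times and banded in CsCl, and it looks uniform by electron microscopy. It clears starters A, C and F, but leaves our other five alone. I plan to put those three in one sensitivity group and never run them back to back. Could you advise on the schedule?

Keep those starters apart provisionally, but establish what the tube contains before fixing the groups. Your grouping assumes that one phage attacks all three. Two distinct phages can have the same appearance and density and stay together through repeated plaque picking. If one attacked A and another attacked C and F, you would see the same clearing. Evidence for such pairs is sparse, and a broadened host range is an inferred risk, so check your own material.

1. Record that the stock shows one morphotype, clears A, C and F, and may contain several phages.

2. Treat particles from the assayed batch with nuclease to remove free DNA, then extract and deeply sequence their DNA. Assemble all clean reads de novo and inspect every viral contig. This matters most, since keeping only the best contig would hide a second phage.

3. Count complete genomes, each with its own terminase, portal and capsid genes. Compare coverage and search unmapped reads for a minor member. If one genome explains essentially all viral reads, accept one phage within the detection limit and go to step 6.

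4. If several appear, design specific primers for each, for example in the large terminase gene. Test lysates from several fresh single plaques, and propagate and resequence any carrying only one marker. If the markers always stay together, report co-occurring phages.

5. Look for integrases, repressors and excisionases, although these would not prove why the phages coexist. As a precaution, run the same PCR on the uninfected propagation strain to detect a resident prophage.

6. Confirm productive infection of A, C and F by dilution plating or a rise in titer. For a mixture, add genome-specific quantitative PCR to see which member increases over the inoculum, because plaque counts cannot identify it.

Then group the starters that support growth of the same phage, and alternate between groups in your schedule.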